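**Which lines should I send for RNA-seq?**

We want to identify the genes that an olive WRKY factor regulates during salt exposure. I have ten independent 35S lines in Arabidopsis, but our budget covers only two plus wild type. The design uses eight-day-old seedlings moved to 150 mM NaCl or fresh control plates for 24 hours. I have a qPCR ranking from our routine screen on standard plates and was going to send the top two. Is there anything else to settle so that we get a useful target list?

A ranking like yours comes from the balance of transcription and RNA decay in unstressed seedlings. Salt can shift either process, even with 35S. If the olive transcript dwindles during treatment, your lines may resemble wild type, and you could miss both its targets and any tolerance it confers. Choose your two lines from salt-treated samples before paying for libraries.

Run all ten and wild type through your exact design, using seedlings at the same stage and at least three independent pools for each of salt and mock. If you later score germination, sample again within that assay's window.

Run qPCR with references that salt does not shift, and work out ΔCt = Ct(transgene) − mean Ct(references). **Sequence the two lines with the lowest ΔCt on salt.** Also work out retention = 2^−(ΔCt salt − ΔCt mock), and report it with your results. One means no change and 0.5 means half is left, but believe a decrease only if it stands out from the scatter between pools.

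A lone line that falls probably has an insertion effect, so pass over it. If independent lines fall together, postpone sequencing, because the construct is implicated and an empty target list would be inconclusive. See whether an unrelated reporter with your promoter and terminator also falls. If it holds, scan the olive transcript for sites complementary to stress-induced Arabidopsis microRNAs, without restricting yourself to known WRKY regulators. Alter candidate sites synonymously and transform again. Test old lines, recoded lines and wild type side by side in both treatments, confirming that the new transcript lasts and asking whether candidate targets and tolerance track it.

Don't recode as a precaution. There is little evidence on how common this loss is, microRNA cleavage remains a hypothesis, and new codons or insertion sites can change expression by themselves. The qPCR will show whether you have anything to fix.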